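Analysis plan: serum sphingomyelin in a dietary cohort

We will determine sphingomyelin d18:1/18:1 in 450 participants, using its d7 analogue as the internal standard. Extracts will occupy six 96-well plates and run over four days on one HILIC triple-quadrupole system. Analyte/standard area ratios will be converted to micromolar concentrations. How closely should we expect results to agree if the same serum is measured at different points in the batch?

Expected performance. With one calibration, agreement may worsen as injections get further apart. This lipid's slope can drift over several days despite the d7 standard. When samples share the drift, results are multiplied by roughly the current slope divided by the slope applied, so a 10% fall makes identical serum read about 10% low. A curve pooled over the batch retains that trend. Calibrating locally can cut the coefficient of variation (CV) to about half, with some scatter remaining.

Layout. Each plate will carry a full calibration series and six evenly distributed injections of a serum pool for quality control (QC). Curves will fall at regular intervals in the sequence.

Calculation. We will follow slopes and QC area ratios through the run. If they shift in step, concentration will equal (area ratio − intercept)/slope, using the curve nearest in injection order. Slope changes without QC changes will prompt a calibrator check, since recalibrating could add error. If neither exceeds replicate scatter, one pooled curve will serve.

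Acceptance. We will release concentrations when the whole-batch QC CV meets this project's 15% target.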